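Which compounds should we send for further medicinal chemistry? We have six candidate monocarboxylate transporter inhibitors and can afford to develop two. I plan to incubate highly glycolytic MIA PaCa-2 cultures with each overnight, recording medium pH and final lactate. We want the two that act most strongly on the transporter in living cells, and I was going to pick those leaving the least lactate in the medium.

Rank them by permeability, or you may discard your best compounds. Pancreatic cultures like yours can acutely lose roughly 70–90% of their lactate permeability with hardly any loss of overnight output. Internal lactate build-up may restore efflux, or permeability may recover. Meanwhile, a compound that merely kills or acidifies cells could win your ranking.

Load cells with a pH dye, give them 30 mM lactate for five minutes, then remove the lactate with compound present throughout. A 25-millisecond exchange works, whereas slow exchange underestimates permeability. Calculate permeability as initial pH rise rate × intrinsic buffering capacity ÷ (internal proton concentration × internal lactate), with internal lactate equal to 30 mM × 10^(intracellular pH − loading pH). Repeat after overnight exposure, which can induce another transporter isoform.

Keep your output measurements too, because findings vary between labs and output can remain depressed in breast cancer lines. Before attributing any drop to export, check cell counts, intracellular pH and tolerance of pH-matched L-lactate.

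Advance the two compounds that suppress permeability most strongly and durably.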